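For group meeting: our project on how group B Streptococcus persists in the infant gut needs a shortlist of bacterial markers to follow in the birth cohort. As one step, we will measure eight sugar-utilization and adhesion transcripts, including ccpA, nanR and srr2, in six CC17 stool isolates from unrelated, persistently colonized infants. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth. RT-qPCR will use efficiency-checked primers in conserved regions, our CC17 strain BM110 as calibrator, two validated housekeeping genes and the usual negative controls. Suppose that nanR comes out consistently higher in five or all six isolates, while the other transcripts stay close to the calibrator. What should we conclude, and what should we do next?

Agreement across isolates from unrelated infants would look persuasive, and the measurement itself would probably be sound. Conserved primer sites and checked efficiencies make amplification bias unlikely. A normalization error should move the other seven transcripts too, and a substantial mismatch in growth phase or sugar depletion would probably disturb other sugar-utilization genes. Three independent cultures make a stray flask a poor explanation.

But all six ratios share one denominator. BM110 matches our isolates in clonal complex, yet it is a single strain of invasive origin with a long laboratory history. A promoter variant or altered regulation that lowered nanR in BM110 alone would make almost any ordinary CC17 isolate look high. One oddity in the calibrator is a simpler explanation than a shared adaptation in six isolates, so near unanimity should make us suspect BM110, although it does not prove the case.

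Even if BM110 is typical, our isolates are also recent and stool-derived, and we have measured none from infants who cleared the organism. High nanR could accompany gut carriage in general and predict nothing about its duration. Repeating the assay in gut-like medium or deleting nanR would leave that gap open, and sequencing might suggest a cause for the difference without linking it to persistence.

We would conclude only that nanR expression is higher than in BM110 in Todd-Hewitt broth, and hold it off the shortlist for now. Next we would repeat the same assay with our six isolates and BM110 alongside about six low-passage CC17 stool isolates from transiently colonized infants. If those are just as high, BM110 is the outlier and we drop nanR. If we cannot obtain them, other recent CC17 isolates can at least test the calibrator. Only if the persistent isolates stand above these comparators does nanR earn a provisional place in the cohort.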